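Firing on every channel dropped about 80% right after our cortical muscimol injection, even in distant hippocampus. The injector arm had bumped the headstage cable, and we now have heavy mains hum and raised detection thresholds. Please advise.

The drop is most likely a detection artifact. The bump probably loosened the ground or reference, and the hum raised your thresholds above most spikes. Muscimol wouldn't reach distant hippocampus that quickly.

Reseat the cable, check the ground and reference contacts, and move the injector clear. If hum persists, unplug the pump, then try a spare cable or headstage.

For the existing data, high-pass at 300 Hz, subtract the common median, and redetect both periods with one fixed threshold above the remaining noise. Hippocampal rates should then roughly match, leaving any real suppression near the injection. If large units have vanished or changed channels, the probe probably moved too.

If the signal clipped or only threshold crossings were saved, exclude the post-bump period and repeat with the cable secured.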